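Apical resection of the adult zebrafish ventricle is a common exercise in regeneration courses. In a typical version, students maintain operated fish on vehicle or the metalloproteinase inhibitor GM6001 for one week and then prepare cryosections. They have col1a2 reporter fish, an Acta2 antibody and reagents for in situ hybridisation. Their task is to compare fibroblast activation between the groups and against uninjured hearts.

Measure activation by counting reporter-positive, non-endothelial cells and assessing their postnb and fn1a/b expression. Acta2 cannot substitute, because these fibroblasts activate without detectably inducing it, while the surplus interstitial Acta2+ cells under GM6001 lack the col1a2 reporter. To check, exclude vessels and divide the number of cells bearing both labels by the number bearing Acta2. The ratio should approach zero, although the evidence involves only one reporter and deserves confirmation with another marker. Record the surplus cells as unidentified, since even "myofibroblast-like" suggests an unsupported origin.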